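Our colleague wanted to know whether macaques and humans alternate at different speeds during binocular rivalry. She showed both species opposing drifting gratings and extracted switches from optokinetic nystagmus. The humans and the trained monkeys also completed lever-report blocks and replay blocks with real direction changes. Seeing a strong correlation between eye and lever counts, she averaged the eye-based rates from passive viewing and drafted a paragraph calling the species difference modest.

Calibrate the detector against the reference counts before calling the difference modest. A correlation near 0.9 is compatible with overcounting slow individuals and undercounting fast ones, so the real gap is probably wider.

A plausible description is M = hT + f, with measured rate M, true rate T, detected fraction h and false detections per minute f. False detections add a similar amount to everyone, whereas misses take more from those who switch often. A detector that misses a quarter of switches therefore loses a quarter of the gap. The revision should proceed as follows.

1. Build reference counts from lever and replay blocks, including slow and fast individuals of both species. Count only changes between different exclusive percepts, timed midway through any mixed period.
2. Plot eye-based against reference rates with the identity line. Read h from the fitted slope and f from the intercept. Lever errors also flatten the slope, so confirm it with replay, where the truth is known.
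3. Check both estimates by pairing individual events within a window of about 1.5 seconds centered on the usual lag, allowing for chance pairings.
4. See whether misses cluster among closely spaced switches before changing the smoothing. Compression can arise without such clustering, and a shorter filter may achieve nothing.
5. Compare h, f, blinks and tracking loss across species. Extra false detections in the faster species could exaggerate the gap. Where errors differ, apply T = (M − f)/h separately.
6. Where errors are shared, calculate the difference as (M2 − M1)/h and the ratio as (M2 − f)/(M1 − f). Bootstrap individuals through calibration and comparison together, and confirm that corrected held-out rates follow the identity line.

The draft should give raw and corrected values. It should also acknowledge that evidence for compression rests on one detector, and that coefficients obtained during reporting may change in passive viewing.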